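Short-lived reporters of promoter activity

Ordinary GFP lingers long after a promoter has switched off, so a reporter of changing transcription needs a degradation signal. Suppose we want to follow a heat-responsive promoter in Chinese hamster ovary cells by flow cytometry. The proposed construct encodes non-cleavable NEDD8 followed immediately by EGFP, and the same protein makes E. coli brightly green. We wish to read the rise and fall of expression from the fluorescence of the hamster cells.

A cytometer detects only those GFP molecules that fluoresce. With non-cleavable NEDD8 attached directly to its N-terminus, GFP can be nearly dark in mammalian cells despite glowing in bacteria, so much of the expression would go unseen. Separate the domains with an eight-residue spacer, which can restore fluorescence while preserving rapid turnover. Evidence across hosts is thin, so check in the hamster cells. Induce expression, block degradation with a ubiquitin E1 inhibitor, and divide the fluorescence gained by the band intensity gained on a GFP blot. The ratio should approach that of a known fluorescent, destabilized GFP.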